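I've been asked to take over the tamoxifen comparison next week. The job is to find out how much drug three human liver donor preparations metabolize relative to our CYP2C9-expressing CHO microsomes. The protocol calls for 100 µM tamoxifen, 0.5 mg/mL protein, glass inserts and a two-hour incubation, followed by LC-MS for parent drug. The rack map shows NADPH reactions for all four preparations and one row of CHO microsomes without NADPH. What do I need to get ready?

The only no-NADPH row is CHO, and three of my four preparations are liver. That matters with tamoxifen. Liver microsomes lose something like half the dose with no cofactor present, and CHO microsomes lose far less, even in glass at the same protein concentration. Against that row, a completely inactive donor would look busy. Sticking to surfaces or coming out of solution might explain the loss, but neither is established.

So my first job is to redraw the rack. All four preparations get tubes with and without NADPH, treated identically. I can't assume the donors match each other either. Others work this way, although I can't point to a head-to-head test against a shared control. I'll add a microsome-free blank too, without using it as anyone's baseline.

For each preparation, I'll calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / parent added. Anything within replicate scatter goes down as unresolved. The drug will still go missing, so my table needs measured concentrations next to nominal ones.

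Background loss may well rival depletion in the liver tubes. If it does, or if scatter does, I'll quantify metabolites against authentic standards and subtract what each preparation's control contains. I'll treat the sums as lower bounds and check that products are recovered comparably before ranking anything.

Could the donors eventually share a row? To find out, I'd incubate each in triplicate without NADPH, with the real conditions, sampling and extraction. I'd measure starting and final parent against the same dose made up in extraction solvent. I'd share only if donor differences and scatter were both small beside the depletion I need to see. That would tell me whether losses differ, but not why.

If anyone wants an early figure from the old layout, they get parent recovered and no turnover. I'm setting up four control rows.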